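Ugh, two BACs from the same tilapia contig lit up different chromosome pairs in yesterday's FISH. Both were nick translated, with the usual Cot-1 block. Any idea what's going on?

Most likely the contig contains a false join, assuming each BAC gave one clean signal on both homologues. If you identified the pairs on separate slides, first cohybridise the probes in two colours and score about 20 metaphases, because most tilapia chromosomes look very similar.

There are three causes worth considering:

- A chimeric clone, mixed fingerprint or shared repeat may have joined two regions. Look between your BACs for a point of thin coverage, a cluster of Q clones or a clone with unusually many bands. With capillary fingerprints, about 20% Qs or more after the DQer is also a warning, though this doesn't hold in every map, so check it against the end sequences. Remove suspects and reanalyse at a cutoff several orders of magnitude stricter, then split the contig if your BACs separate. False joins with strong band sharing can survive this, so split by hand if the end sequences confirm one.
- One probe may come from the wrong clone, through a picking error or a mixed well. Streak both stocks and test three or four colonies each by end sequencing or fingerprinting against the original records. Remake the probe from a verified colony.
- One BAC may be detecting a repeat or duplication that Cot-1 didn't suppress. Suspect this if the signal is broad, centromeric, present at extra sites or on the repeat-rich long arm of the largest pair. Try two to three times more tilapia Cot-1, preanneal for an hour at 37°C and wash more stringently. A true duplication will survive extra blocking and needs a different clone.

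The quickest check is to align the end sequences from these BACs and their neighbours to the Nile tilapia reference, sequencing a few if necessary. A switch of linkage group partway along the contig, with at least two clones on each side, indicates a false join, whereas one BAC disagreeing with all its neighbours is misplaced or mislabelled. Include reads from the actual DNA preps you labelled, since database sequences won't reveal a tube swap. If everything maps together, repeats become the best explanation.

If it remains unclear, hybridise each BAC with a verified, repeat-poor neighbour in a second colour, and leave the contig unanchored until two independent clones agree for each part.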